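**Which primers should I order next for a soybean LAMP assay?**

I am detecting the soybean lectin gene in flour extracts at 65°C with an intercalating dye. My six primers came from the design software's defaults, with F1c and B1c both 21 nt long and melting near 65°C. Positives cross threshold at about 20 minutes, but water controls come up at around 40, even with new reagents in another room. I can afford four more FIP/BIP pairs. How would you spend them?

**Best answer**

Spend them on four progressively shorter versions of your current pair, cutting both F1c and B1c from their 5′ ends to about 12-17 nt. LAMP often becomes faster or cleaner in that range, and four more default designs would never sample it.

These segments form stems by folding back within one strand, so the usual two-strand Tm probably understates their stability. Shorter inner primers may also misfold less and stick to each other less.

1. Leave F2, B2, the outer primers and the loop primers as they are.
2. Calculate the nearest-neighbor Tm of each stem alone, without the rest of its primer. Expect calculators to disagree by several degrees.
3. Aim both stems at roughly 17 nt and 57°C in the first pair, 15-16 nt and 52°C in the second, 14 nt and 47°C in the third, and 12 nt and 40°C in the fourth. Allow extra bases if the sequence is AT-rich. Keep that last pair, because some sets only clean up there. Going down to about 10 nt tends to cost speed.
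4. Check each complete FIP and BIP strictly for dimers, since they are your longest and most concentrated primers.
5. Run replicate positives and water controls for 90 minutes. Include your old pair if you have spare wells.
6. Grade each pair on its worst control. From best to worst, the grades are minimal signal, weak endpoint signal, amplification after 45 minutes, and amplification before 45 minutes.
7. Take the fastest pair in the cleanest grade. Test all four, because the response to length is uneven. If none is clean, change target site.

Confirm your choice with about 20 negatives and a dilution series in flour extract. On a gel, real product forms a ladder, while false product tends to smear. These lengths rest on limited evidence, your mix may shift the optimum, and the effect on detection limit is unsettled, so do not skip the dilutions.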